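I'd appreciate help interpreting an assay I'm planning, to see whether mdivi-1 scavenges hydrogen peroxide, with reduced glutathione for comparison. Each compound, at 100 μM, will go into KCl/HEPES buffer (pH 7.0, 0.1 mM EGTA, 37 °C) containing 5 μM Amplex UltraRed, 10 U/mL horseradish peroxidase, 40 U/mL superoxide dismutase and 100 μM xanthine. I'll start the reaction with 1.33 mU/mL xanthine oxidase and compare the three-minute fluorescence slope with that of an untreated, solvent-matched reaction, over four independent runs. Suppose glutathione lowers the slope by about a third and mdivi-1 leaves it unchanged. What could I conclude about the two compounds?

The main question is whether either compound could compete with your peroxidase for peroxide. At 10 U/mL, you have very roughly 1 µM enzyme, reacting at about 10⁷ M⁻¹ s⁻¹, so peroxide is captured at around 10 per second. Uncatalysed glutathione reacts at roughly 1 M⁻¹ s⁻¹ or less at this pH, giving about 0.0001 per second at 100 µM. That is some five orders of magnitude too slow to remove a third of the peroxide, far beyond the uncertainty in these estimates.

Glutathione can lower the signal by another route. Peroxidase oxidises the dye through a radical intermediate, which thiols can reduce back to the starting material, and they can also consume oxidised enzyme intermediates. With glutathione in twentyfold excess over dye, this interference is a much more plausible explanation, and solvent matching won't reveal it.

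Glutathione can also autoxidise and generate some fluorescence without xanthine oxidase, particularly with peroxidase and dismutase present. That could offset part of the decrease, and a blank without oxidase would measure it. It cannot explain a lower slope, though, and correcting for it would not make direct scavenging kinetically credible.

You could conclude that glutathione suppresses this assay's signal, most likely through the detection chemistry, and that mdivi-1 has no net effect on it at 100 µM. You could not conclude that glutathione scavenged a third of the peroxide or that mdivi-1 cannot scavenge. A compound would need a rate constant of roughly 10⁴ M⁻¹ s⁻¹ to register, so only very fast scavenging is excluded. To test slower reactions, incubate each compound with known peroxide without peroxidase, then follow what remains using a peroxide electrode or catalase-released oxygen, with compound-only blanks. Use catalase or millimolar pyruvate as your positive control.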